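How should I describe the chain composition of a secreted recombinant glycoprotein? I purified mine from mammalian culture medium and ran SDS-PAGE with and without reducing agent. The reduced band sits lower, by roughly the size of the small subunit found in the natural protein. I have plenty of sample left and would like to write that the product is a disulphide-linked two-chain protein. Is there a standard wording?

Bands land where they do because of a protein's shape, bound SDS and glycans as well as its chain length. Breaking disulphides can therefore move a band either by releasing a partner or by changing how the same chain travels. The second effect usually slows migration, but there are exceptions. Soluble, C-terminally truncated α2δ-1 from HEK293 cells can run some 20 kDa lower on reduction, much as if δ had left, despite being mostly uncleaved. Even a shift of the right direction and size cannot justify your sentence.

Ask instead whether the large species keeps the supposed partner and keeps its mass.

First, calculate the expected loss from the small chain's sequence in your construct, allowing extra for glycans.

Second, blot both conditions with an antibody or tag specific to that chain. If it is the C-terminal portion, you need a C-terminal probe, since an N-terminal tag follows the large band regardless. Signal in the reduced main band reveals uncleaved molecules.

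Third, keep small products from running off the gel. A faint released band beside a strongly labelled large one points to only a little cleavage.

Fourth, measure intact masses. One starting recipe is 10 mM DTT overnight at 4 °C, followed by desalting and linear-mode MALDI-TOF in sinapinic acid, alongside an unreduced aliquot. Subtract the reduced mass from the unreduced mass. A difference near zero supports one chain, and a difference matching your prediction supports two. Do not substitute sequence mass for either measurement, as glycans can add tens of kilodaltons.

Finally, compare the answers. Incomplete reduction can conceal a cut, so resolve any conflict by repeating under denaturing conditions. Neither readout gives an exact cleaved fraction.

Until then, state both apparent sizes and say that processing is undetermined. Your protein may really be cleaved, but each protein, truncation and host needs its own check.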